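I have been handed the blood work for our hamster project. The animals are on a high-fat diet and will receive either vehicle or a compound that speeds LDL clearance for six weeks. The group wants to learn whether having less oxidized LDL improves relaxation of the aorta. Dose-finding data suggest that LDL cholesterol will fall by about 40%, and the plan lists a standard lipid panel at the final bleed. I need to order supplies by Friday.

A lipid panel gets its numbers by measuring the cholesterol that particles carry, however oxidized they are. Meanwhile, the animal goes on oxidizing whatever LDL stays in circulation. The exposure we care about is therefore roughly LDL level times oxidation per unit, each relative to vehicle. With LDL at 0.6, a rise of about 1.7-fold in oxidation would erase our reduction.

Such cancellation can occur when hepatic secretion is briefly blocked in mice. The evidence is narrow, and faster clearance in hamsters may behave differently, so I have to measure it.

I will order EDTA tubes, antioxidant to add at the bleed, native and oxidized LDL standards, E06 antibody for oxidized phospholipids, and an antibody that recognizes hamster apoB. Every well gets the same plasma volume. My criterion will be lower oxidized LDL per mL, with the threshold drawn from replicate precision and control variation. I will list E06/apoB separately.

If the total stays level, we must also curb oxidation before unchanged aortic relaxation can tell us anything about oxidized LDL.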